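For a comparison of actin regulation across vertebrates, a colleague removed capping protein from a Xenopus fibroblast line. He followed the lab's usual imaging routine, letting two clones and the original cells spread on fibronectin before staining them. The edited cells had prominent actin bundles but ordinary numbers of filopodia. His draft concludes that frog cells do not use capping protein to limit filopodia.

The conclusion is premature, because mouse knockout fibroblasts look just like this on fibronectin and still sprout many filopodia when adhesion is weaker. Whether frog cells do so needs checking. He should repeat the experiment with uncoated and poly-L-lysine coverslips beside the fibronectin ones, putting the original line and both clones on each under identical serum conditions. He should then compare the knockout-minus-control difference across surfaces, using movies to exclude retraction fibers. A negative result becomes convincing only if it persists with weak attachment, and the draft should name the substrates tested.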